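A hasty reader, seeing two proteins emerge separately from a sizing column, concludes that they do not bind. Yet partners held by opposite charges can come apart during the run itself, as salt screens their attraction and the column dilutes them.

Dark cells in a rice leaf cleared for microscopy invite a similar error. Brief fixation followed by clearing can erase fluorescent protein signal, possibly because the fixative enters poorly. The chemistry differs, but in each case preparation removes the evidence being sought.

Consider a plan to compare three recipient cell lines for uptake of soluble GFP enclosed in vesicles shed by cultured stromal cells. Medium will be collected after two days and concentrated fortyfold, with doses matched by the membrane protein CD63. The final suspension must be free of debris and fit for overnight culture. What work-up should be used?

The measured component is merely enclosed, so it may give way during purification before a firmly embedded marker does. GFP corresponds to the departing binding partner or the vanishing leaf signal, while good CD63 recovery, like good transparency, says nothing about its survival. Depleted vesicles would make receptive cell lines appear resistant.

Neither low salt nor fixation transfers readily to vesicles that must remain functional. Better guidance comes from baculovirus carrying free protein inside its envelope. Filtering that carrier after concentration can severely impair protein delivery with only a marginal fall in titre, probably through shear. Equal vulnerability in vesicles has not been established.

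A sensible starting procedure is therefore to clarify the medium, filter it at 0.45 µm while dilute, and concentrate and aliquot aseptically, culturing a sample for contamination. Any later step should be tested on a split batch at equal, non-saturating CD63 doses, and omitted if it lowers GFP delivery to cells.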